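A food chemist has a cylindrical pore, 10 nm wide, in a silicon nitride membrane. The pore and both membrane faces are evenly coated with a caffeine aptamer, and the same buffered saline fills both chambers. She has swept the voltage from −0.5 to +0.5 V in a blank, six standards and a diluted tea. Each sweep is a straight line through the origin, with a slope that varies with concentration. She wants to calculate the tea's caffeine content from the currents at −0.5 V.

The usual approach is to calibrate at any convenient voltage that gives a large current, assuming that binding scales conductance equally at both polarities. That assumption can fail in a rectifying, aptamer-lined pore. There, a change in layer thickness alters both fixed charge density and, probably, ion mobility. The effects add at the polarity passing less current and roughly cancel at the other.

These sweeps, however, are straight lines at every concentration. An evenly coated cylinder between identical solutions looks the same to ions travelling either way. There is no rectification for binding to strengthen or weaken, so the usual approach is right.

To derive the calibration, write the current at concentration c as

I(V, c) = G(c)·V,

where G is the conductance. The fractional change from the blank is then

S(c) = [I(V, c) − I(V, 0)]/I(V, 0) = G(c)/G(0) − 1.

Voltage drops out, including its sign. Whatever binding does to the coating, it produces the same fractional signal at −0.5 V as at +0.5 V. Either end of the sweep keeps the current large relative to amplifier noise.

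The chemist can therefore proceed as planned.

1. Average the settled current at −0.5 V for the blank and for each standard.
2. Calculate S and plot it against concentration.
3. Fit an empirical curve over the range where S changes steadily, leaving out any plateau.
4. Calculate S for the tea, whose salt content and pH should match the standards, since these also affect conductance.
5. Read its concentration from the curve and multiply by the dilution factor. If it falls on the plateau, dilute further and measure again.

Repeat readings give the precision, and a pore coated with a scrambled sequence checks whether other ingredients of the tea alter the current.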